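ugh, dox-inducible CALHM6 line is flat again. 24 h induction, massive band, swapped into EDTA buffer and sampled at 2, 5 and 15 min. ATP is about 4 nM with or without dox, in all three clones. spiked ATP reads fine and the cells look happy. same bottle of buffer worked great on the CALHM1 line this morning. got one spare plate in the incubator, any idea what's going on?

Your clones are probably fine. Unlike CALHM1, CALHM6 gives no detectable ATP release on brief calcium removal, probably because it stays inside the cells until recruited to the surface. A massive band only shows total protein.

I'd spend the spare plate on surface biotinylation, with and without 24 h dox. Use 0.5 mg/ml sulfo-NHS-SS-biotin for 30 minutes on ice, quench with glycine, pull down and blot, with transferrin receptor and GAPDH as surface and cytosolic controls. If it's on the surface, patch it, or try high potassium as a long shot. If it isn't, confirm by staining and stop screening clones.

For ATP, your better bet is macrophages against a knockout control. Let it accumulate for three hours in normal calcium-containing medium with 100 ng/ml LPS, 50 µg/ml poly(I:C) and 1 mM ARL 67156 throughout to limit breakdown. If your line is macrophage-derived, pilot that on the spare plate instead, with and without dox, checking LDH. It may not carry over, particularly to HEK or CHO cells, which respond poorly to these stimuli.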